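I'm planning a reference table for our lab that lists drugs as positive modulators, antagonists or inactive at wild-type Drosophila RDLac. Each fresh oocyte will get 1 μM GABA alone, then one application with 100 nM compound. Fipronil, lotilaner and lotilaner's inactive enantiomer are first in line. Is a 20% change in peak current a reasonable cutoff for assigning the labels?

That rule would tend to label lotilaner a positive modulator. Under your conditions, this antagonist boosts peak one by around 30% on average and depresses peak two by about as much. Fipronil inhibits straight away, despite their similar preincubation IC50s.

Give at least two co-applications without pretreatment, normalize to the last stable GABA response, and average each pulse separately over about ten oocytes. Merging pulses could make lotilaner look inactive. Compare against the enantiomer, and when a rise gives way to inhibition, enter the drug as an antagonist with an initial overshoot.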